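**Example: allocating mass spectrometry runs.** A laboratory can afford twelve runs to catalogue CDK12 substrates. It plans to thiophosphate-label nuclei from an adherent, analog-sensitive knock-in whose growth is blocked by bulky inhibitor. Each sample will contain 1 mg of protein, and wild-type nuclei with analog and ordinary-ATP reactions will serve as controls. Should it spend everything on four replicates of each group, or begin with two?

**Discussion.** Background identifications are the customary fear, but the two controls provide for removing them.

Less conspicuous is that replication is being planned before signal strength is known. The only functional evidence is the effect of taking the enzyme's activity away, which cannot reveal how much product it will make in an assay. If that amount lies below the detection limit, repetition mostly reproduces the omissions.

Endogenous CDK12-AS can be in this position, probably through low abundance or because its sites are phosphorylated before the nuclei are isolated. Four weak replicates could all miss the polymerase II C-terminal domain. Requiring each site in all four would shorten the catalogue further while making it look authoritative.

The first investment should be in labeling. Unless the knock-in proves to label strongly and recover known substrates, the laboratory should express additional tagged CDK12-AS in it. A gain of roughly fourfold in sites is possible, although that may not carry across cell lines. An immunoblot must confirm increased expression, and an immunoprecipitation must show binding to cyclin K. Alkylated aliquots should then show clearly greater specific signal on a thiophosphate ester blot.

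Two replicates per group, six runs altogether, are now a reasonable start. Retain sites present in both overexpressing samples and absent from every control, and check that they include the noncanonical polymerase II repeats.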